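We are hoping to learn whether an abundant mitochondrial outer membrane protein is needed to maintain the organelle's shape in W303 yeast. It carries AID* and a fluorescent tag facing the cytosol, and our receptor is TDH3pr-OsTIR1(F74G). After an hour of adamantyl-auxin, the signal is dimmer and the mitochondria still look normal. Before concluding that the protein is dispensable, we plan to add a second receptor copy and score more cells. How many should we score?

Settle the depletion first, because counting more cells cannot show whether leftover protein is doing the job.

Skip the second copy and move your existing receptor to the ADH1 promoter. Moderate expression is already enough, while TDH3 can leave a larger residue and cause more degradation in untreated cells. Evidence for this is limited to a few proteins, so compare your old strain with ADH1 and weak RNR1 versions.

Add 0.5 µM adamantyl-auxin during growth and measure signal, F, at 0, 15, 30, 60, 90 and 120 minutes. Using untagged background B and tagged, receptor-free signal N, calculate basal loss, 1 − (F(0) − B)/(N − B), and fraction remaining, (F(t) − B)/(F(0) − B). Keep the strain with least protein at your imaging time and acceptable basal loss.

Around the 80th to 90th abundance percentiles, over 95% removal within an hour is realistic. Proteins in the top 5% may take two hours or more.

Then score shape blind in a pilot with independent cultures, and use the variation between them to set your sample size.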